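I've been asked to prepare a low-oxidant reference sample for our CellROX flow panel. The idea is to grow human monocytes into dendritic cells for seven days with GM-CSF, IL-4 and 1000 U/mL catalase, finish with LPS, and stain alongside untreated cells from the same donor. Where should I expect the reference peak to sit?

This recipe spends a week removing something the cells make themselves. Steady removal is only sure to lower a level if production stays put, and living things have time to adjust over days. Catalase works in the medium, while the dye reports from inside. If I define these cells as "low", I could set every gate wrongly.

Adaptation alone doesn't give me a direction, but the limited evidence for this culture does. Medium H₂O₂ falls by about a third while the intracellular signal rises by roughly 60%, probably through increased production. So I expect the peak to move right.

Before using it as any kind of reference, I'll measure supernatant peroxide with Amplex UltraRed and peroxidase, and CellROX in the same cultures, subtracting each arm's unstained background. I'll also give both arms vehicle or MitoQ, titrated from 20 nM, to see whether suppressing internal oxidants undoes the shift.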